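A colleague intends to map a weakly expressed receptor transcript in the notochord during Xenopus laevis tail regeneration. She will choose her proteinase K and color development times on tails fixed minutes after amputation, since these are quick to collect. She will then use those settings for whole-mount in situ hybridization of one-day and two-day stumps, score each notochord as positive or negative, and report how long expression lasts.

Choose the settings on healed tails, and test any blank notochord before scoring it negative. A protocol that works on fresh cuts can leave the notochord faint a day later, probably because wound epithelium shuts reagents out. The evidence is qualitative and covers two weakly expressed genes, but this plan could easily turn poor detection into an end date for expression.

Add one batch of one-day tails, and remove the healed tip from half after fixation. Give both halves the ordinary protocol with antisense and sense probes. Fresh cuts go alongside to show that the run worked. Signal that also appears with sense probe is background.

If both halves stain specifically, the plan can stand. If both are faint, lengthen development first, allowing that expression may be low or really falling. If only the recut half stains specifically, access is limiting. In that case, open the whole series after fixation, or try longer digestion, washes and development on healed tails, treating sense controls identically, and adopt settings that give specific signal there.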